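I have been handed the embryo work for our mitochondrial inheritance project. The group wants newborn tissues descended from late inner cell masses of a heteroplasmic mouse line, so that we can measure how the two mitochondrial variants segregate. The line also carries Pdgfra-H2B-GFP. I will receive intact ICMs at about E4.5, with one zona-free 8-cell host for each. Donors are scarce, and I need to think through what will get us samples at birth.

My instinct is to put the epiblast against the host, since that is the tissue we will eventually sample. But that would leave the primitive endoderm facing out, where it stays and takes the place of trophectoderm. I could get cavities and implantation sites and still have no newborns to measure. So I will find the GFP layer under fluorescence, turn it onto the blastomeres, and stick it there with phytohaemagglutinin. I will look again in the culture well in case it has rolled, and count any blastocyst with surface GFP as failed.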